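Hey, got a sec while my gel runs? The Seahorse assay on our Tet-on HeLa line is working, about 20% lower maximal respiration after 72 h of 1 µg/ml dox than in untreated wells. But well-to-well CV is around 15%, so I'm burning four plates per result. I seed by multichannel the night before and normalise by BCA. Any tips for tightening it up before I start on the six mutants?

Yes, but before the mutants, have you run the same dox on parental or empty-vector cells? Doxycycline inhibits mitochondrial translation, and 1 µg/ml for 72 h can lower respiration in HeLa by itself. Against untreated wells alone, your 20% could be partly or entirely the drug.

I'd make the next plate your line and the control line, each at 0, 10, 100 and 1,000 ng/ml, with a parallel blot for induction. If both drop equally, it's the dox. Take the lowest dose that induces well and leaves the control unchanged, and try 24 to 48 h if your biology allows. A fall in MT-CO1 relative to SDHA on that blot would also point to the drug. If no dose separates the effects, use transient or constitutive expression.

For the CV, seeding is the likeliest culprit. Make a proper single-cell suspension, remix the reservoir between columns, and leave the plate at room temperature for an hour before incubating so the cells settle evenly. In the 96-well format, try 10,000 to 20,000 cells per well, aiming for 80 to 90% confluence. Induce in flasks and recount before seeding so growth differences don't carry over, and spread conditions across the plate.

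Next I'd titrate FCCP, roughly 0.25 to 2 µM, since maximal respiration gets noisy on either side of the optimum. Your existing data can help here: if basal is tight and only maximal scatters, suspect FCCP or port loading. If they scatter together, suspect cell number, including losses during washes.

Also compare the CV before and after BCA normalisation. With so little protein, residual serum and uneven lysis can add noise, and Hoechst nuclear counts usually do better.

Around 10% is a realistic target. Then use six to eight wells per condition on three separate days, with wild-type and empty-vector controls on each plate, and treat days as your replicates.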